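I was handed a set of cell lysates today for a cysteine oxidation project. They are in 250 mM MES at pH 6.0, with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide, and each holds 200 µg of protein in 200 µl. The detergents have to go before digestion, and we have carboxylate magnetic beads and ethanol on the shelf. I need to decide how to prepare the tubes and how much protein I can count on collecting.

I should bind these lysates as they are, at pH 6.0, and budget for roughly 90% capture or better. For this cleanup, SP3, I will mix each with 40 µl of beads at 50 µg/µl, add 400 µl of absolute ethanol, shake for five minutes and separate magnetically. My instinct says negative beads should repel SDS-coated protein, but that greatly overestimates loss, probably because ethanol aggregates denatured protein onto them anyway. The N-ethylmaleimide can stay. I will save the supernatant and confirm on a gel that little protein remains.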